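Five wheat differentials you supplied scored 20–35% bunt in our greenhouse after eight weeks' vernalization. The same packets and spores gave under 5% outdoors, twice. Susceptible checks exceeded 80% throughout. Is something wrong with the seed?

Probably not. The same packets held up twice outdoors under heavy pressure, so the likeliest cause is the greenhouse regime. Some bunt resistance is sensitive to environment, and a long, steady cold period followed by rapid growth probably lets the fungus reach heads it would miss in the field. Susceptible checks above 80% have little room to show that shift, and strongly resistant checks can stay clean through it.

A heavier effective spore dose could add to it, especially if you inoculated differently indoors. Small numbers can also exaggerate the gap, since a few infected plants contribute many heads. Seed mixture would have shown up outdoors too, though a potting mix-up is worth excluding by comparing the bunted plants with their healthy neighbors for awns and chaff color.

To confirm it, inoculate one batch and split it between autumn sowing outdoors, your current regime, and pots vernalized outdoors and then brought inside. Aim for at least 50 plants per line and treatment, and count both infected plants and infected heads. If only the artificially vernalized plants fail, look to the cold treatment. If both greenhouse sets fail, try a cooler start after vernalization, around 10 to 15 °C.

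Meanwhile, use the field scores for virulence calls, because the usual 10% threshold would misclassify all five indoors. Genes respond differently, so a single correction factor won't fix that. Count these five as effective against your spores, note them as possibly sensitive to environment, and combine them with other effective genes in breeding. Save some bunt balls from the greenhouse plants too, as testing them on the same lines outdoors would reveal any virulent minority in your spores.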